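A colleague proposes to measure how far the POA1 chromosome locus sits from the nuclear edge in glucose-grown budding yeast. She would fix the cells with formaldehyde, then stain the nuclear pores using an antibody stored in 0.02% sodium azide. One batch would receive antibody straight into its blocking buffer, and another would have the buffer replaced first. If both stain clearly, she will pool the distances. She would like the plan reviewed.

Most people would simply measure the distances and pool them, and that is right here. Azide delivery matters in living, glucose-grown budding yeast, where direct addition slows POA1 about twice as much as the same dose given after a sugar-free wash. Her cells, however, will be fixed before they meet any azide. It serves only to preserve the antibody, and no metabolism or locus movement remains for it to alter. She needs no extra azide control, and should stain, measure and pool as planned.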